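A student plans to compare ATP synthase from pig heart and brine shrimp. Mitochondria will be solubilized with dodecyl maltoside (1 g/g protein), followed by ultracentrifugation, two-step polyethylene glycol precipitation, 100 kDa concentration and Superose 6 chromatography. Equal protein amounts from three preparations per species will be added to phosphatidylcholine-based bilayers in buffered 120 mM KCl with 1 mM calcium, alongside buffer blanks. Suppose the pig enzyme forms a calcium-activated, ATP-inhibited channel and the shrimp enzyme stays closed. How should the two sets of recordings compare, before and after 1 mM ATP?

My first thought is that a bilayer detects single molecules, so traces of adenine nucleotide translocator could matter. A microgram of synthase is roughly 10^12 complexes, and even 0.1% contamination is a billion molecules. The translocator in its micelle, roughly 100 kDa, could survive the concentrator, but it should separate well from a synthase of 600 kDa or more on Superose 6, after two precipitations have already depleted it. To spoil the comparison, the remainder would have to insert and open about as often as the far more abundant pig enzyme. I think that unlikely, and bongkrekic acid would test it.

I also notice that 1 mM ATP binds much of the 1 mM calcium. With a dissociation constant of roughly 0.1 to 0.2 mM, about 0.3 mM remains free. That is still a substantial activating concentration, and any loss of activation would reinforce the inhibition. Matching free calcium would isolate ATP's direct contribution.

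I therefore expect the pig recordings to show stepwise openings in bilayers where protein inserts, with open probability and mean current falling sharply after ATP. The shrimp recordings should stay near the buffer blanks both before and after ATP, so the two sets should differ clearly at first and largely converge afterwards.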